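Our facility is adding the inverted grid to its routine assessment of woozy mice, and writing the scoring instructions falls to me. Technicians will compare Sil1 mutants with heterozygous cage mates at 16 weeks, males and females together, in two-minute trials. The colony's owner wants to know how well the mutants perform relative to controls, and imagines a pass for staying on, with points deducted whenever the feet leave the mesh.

Under those rules most mice would pass, and the healthy ones would lose the most points. Both genotypes hang for most of the trial, but controls free their hindlimbs about twenty times as often. Woozy mice tend to keep their hindpaws planted and pause, which controls seldom do.

My instructions will call for filming and for scoring by a technician unaware of genotype. When the hindpaws let go and the forepaws stay on, that is a release and carries no penalty. Missed grasps and grip loss that causes an immediate fall are listed separately. The scorer also counts pauses and adds up their length. As these average just short of 3 s, I'll try a 1 s minimum on coded pilot recordings before fixing the rule. Unequal hang times mean dividing counts and immobile time by time on the grid.

The form will show latency, cutoff reached, immobility and releases separately. I'll tell the owner to read more immobility as worse performance and more releases as probably better, bearing in mind that exploration may also influence them.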